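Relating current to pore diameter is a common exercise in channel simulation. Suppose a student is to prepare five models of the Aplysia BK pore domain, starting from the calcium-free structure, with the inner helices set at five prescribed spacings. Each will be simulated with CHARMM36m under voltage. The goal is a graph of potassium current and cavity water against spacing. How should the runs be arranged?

The usual method is to restrain the backbone at each spacing, and it is correct here.

Restraints cause trouble when the aim is to identify the functional state of an experimental structure. Held at its deposited coordinates, the calcium-free BK pore conducts like an open one, although on release it narrows slightly, partly dries and carries about a tenth of the current. In this exercise, however, the spacings are prescribed. Geometry is the controlled variable, and free helices would drift away from the values to be plotted.

The procedure is as follows.

1. Embed each model in the same lipid bilayer with 1 M potassium, and fill its cavity with water.
2. Restrain the inner-helix backbone to that model's coordinates, using the same force constant for all five. Leave the side chains free.
3. Add dummy atoms to the cavity that weakly repel only lipid tail carbons. Otherwise, an intruding lipid could dry a wide pore and be mistaken for an effect of spacing.
4. Equilibrate for 50 ns without voltage, extending this if cavity water is still drifting.
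5. Keep the restraints on and apply 300 mV. Ten replicas of at least 0.5 µs per model are a workable choice.
6. For each replica, compute I = Ne/t, where N is the net number of potassium crossings, e is the elementary charge and t is the sampled time. Record the mean number of cavity waters, defining the cavity in the same way for every model.
7. Measure the spacing actually maintained, to confirm that each model stayed near its target.

Each point then describes conduction at one imposed width, which is what the exercise requires. Plot mean current and water count against measured spacing, with error bars from the replicas, and give the restraint settings in the caption.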